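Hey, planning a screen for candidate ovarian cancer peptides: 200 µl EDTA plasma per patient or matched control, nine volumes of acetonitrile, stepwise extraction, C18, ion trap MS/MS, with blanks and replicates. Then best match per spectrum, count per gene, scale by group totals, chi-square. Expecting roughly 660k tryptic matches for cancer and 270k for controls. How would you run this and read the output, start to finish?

Your totals differ about 2.4-fold, so an unchanged gene should put 71% of its counts in cancer and 29% in controls. Could that make everything look enriched? Counts grow roughly in proportion to depth, so scaling removes that general excess. A gene with 660 versus 270 matches comes out at exactly 1. Depth mainly affects whether rare peptides are seen at all, which a minimum count handles.

Randomise and interleave extraction and injection, with blanks between samples. Keep one match per spectrum, filter to 1% FDR using decoys, remove blank contaminants, and sum by gene while retaining patient identities. Run chi-square on raw counts against the 71:29 expectation, requiring about 20 total counts, then apply Benjamini-Hochberg. For fold changes, multiply control counts by 2.44.

Use the statistic to rank candidates, since spectra from one patient are correlated, and favour genes that recur across patients and replicates. Read a high ratio as a greater share of identified peptides in cancer plasma, and take the best into targeted MS in independent samples.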